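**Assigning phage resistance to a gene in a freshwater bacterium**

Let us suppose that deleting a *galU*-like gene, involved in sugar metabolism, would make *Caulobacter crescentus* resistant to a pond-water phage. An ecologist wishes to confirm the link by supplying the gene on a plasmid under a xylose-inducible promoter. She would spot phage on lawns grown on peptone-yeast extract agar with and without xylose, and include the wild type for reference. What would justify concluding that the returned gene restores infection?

The decisive control is the mutant that receives xylose but no gene. An inducing sugar changes the growth medium as well as gene expression, and comparing induced with uninduced cells cannot separate the two. Neither can the wild type, which is already sensitive.

The concern comes from *Erwinia amylovora* CFBP1430 lacking another sugar-metabolism gene, *pgm*. In that mutant, 0.2% arabinose on LB plates restores infection by phages Bue1, L1 and S2 without any replacement gene. Whether xylose does something comparable in a *Caulobacter* mutant is unsettled. If it does, the ecologist would see apparent complementation even with a faulty construct. She should proceed as follows.

1. Prepare three strains: the mutant with empty vector, the mutant with the cloned gene, and the wild type.
2. Make lawns of each with and without xylose, holding the sugar stock, concentration and agar constant. Test any other sugar supplement on the plain mutant as well.
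3. Spot a dilution series of every phage to be reported. Use the actual plaque assay, because a substitute can mislead. In the *Erwinia* mutant, arabinose fails to restore secretion of the polysaccharide amylovoran in liquid MM2 medium, despite its effect on plates.
4. Read the induced empty-vector lawn first. If it remains resistant while the complemented strain becomes sensitive, credit the gene. Rescue without xylose is also evidence, provided the empty vector shows none.
5. If xylose alone permits plaques, count them on both induced mutant strains and calculate titers. The gene's contribution is the fold increase of the complemented titer over the empty-vector titer.

The control reveals interference but does not eliminate it. Equal titers in the last step leave the gene's role undecided. In that event, she should withhold the complementation claim and first try the gene's native promoter or an inducer that is not a sugar.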